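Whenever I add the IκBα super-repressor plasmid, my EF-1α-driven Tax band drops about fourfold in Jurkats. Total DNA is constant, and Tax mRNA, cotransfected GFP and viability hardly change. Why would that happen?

My best bet is that Tax protein becomes less stable when NF-κB is blocked. In T cells, the NF-κB activity that Tax induces can help sustain Tax itself, so the protein can fall even when EF-1α keeps its mRNA steady. This may not hold in every system and the degradation route is unsettled, so check it in your cells. Unchanged mRNA, GFP and viability argue against promoter competition, poor transfection or cell loss, although GFP is stable enough to hide a modest translation defect.

I'd consider these, in order:

- Tax may turn over faster. Run a cycloheximide chase with and without repressor (50 µg/mL, sampling at 0, 2, 4 and 8 hours, plus 16 and 24 if viability holds, since Tax is fairly long-lived), normalizing each condition to its own starting signal. Try rescue with 10 µM MG132 or 100 nM bafilomycin A1 for 4 to 6 hours, bearing in mind that MG132 also blocks NF-κB.
- Tax may be ending up in your discarded pellet, since it occupies nuclear bodies and other poorly soluble compartments. Lysing directly in hot SDS buffer and sonicating would restore the band.
- Tax translation may be reduced by competition from a second strongly expressed transcript, which empty vector doesn't control for. Substitute an unrelated protein in the same backbone, and use less repressor plasmid if that also lowers Tax.

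Start with one transfection comparing Tax plus empty vector, the unrelated protein, and three repressor doses in threefold steps. At 24 hours, split each sample between your usual lysis and hot SDS, and read an NF-κB reporter alongside. Only do the chase if the loss is repressor-specific and persists in whole-cell lysate.

To test whether it depends on Tax activating NF-κB, include the NF-κB-defective M22 mutant, which should already be low and largely unaffected by the repressor if so.

Meanwhile, a fourfold loss of Tax could itself explain any downstream inhibition, and IKK inhibitors or M22 can share that problem. Use the lowest repressor dose that blocks the reporter, and titrate Tax DNA down in the uninhibited control to match protein levels. Check that a CREB-dependent HTLV-1 LTR reporter still responds, but judge Tax levels by blot, since that reporter can look normal with little Tax.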